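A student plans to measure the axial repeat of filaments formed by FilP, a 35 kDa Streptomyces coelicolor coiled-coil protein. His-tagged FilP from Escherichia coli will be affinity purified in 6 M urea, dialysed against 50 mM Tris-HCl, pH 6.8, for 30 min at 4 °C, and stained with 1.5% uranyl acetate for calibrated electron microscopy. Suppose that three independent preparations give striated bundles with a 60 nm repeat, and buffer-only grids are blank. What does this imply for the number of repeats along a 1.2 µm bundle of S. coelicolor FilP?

The detail to notice is the short dialysis. Thirty minutes in the cold may leave appreciable urea, so the bundles could be assembling before refolding conditions are fully reached. Residual urea would chiefly reduce how much protein assembles and how thick the bundles grow. The axial spacing is set by the length and stagger of the coiled coils, and to mislead us, urea would have to produce a different but equally regular packing. Nothing here suggests that. The exact urea carry-over is likely to vary between dialyses, yet three independent preparations give the same period, and the blank grids argue against a pattern formed by buffer and stain alone.

The measured spacing can therefore be used directly. A 1.2 µm bundle is 1,200 nm long, and 1,200 nm divided by 60 nm gives **about 20 repeats** along a FilP bundle assembled under these conditions. The count of visible bands may differ by one, depending on where the ends fall. Bundle thickness does not affect this number, because neighbouring filaments lie in register to create the striations.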